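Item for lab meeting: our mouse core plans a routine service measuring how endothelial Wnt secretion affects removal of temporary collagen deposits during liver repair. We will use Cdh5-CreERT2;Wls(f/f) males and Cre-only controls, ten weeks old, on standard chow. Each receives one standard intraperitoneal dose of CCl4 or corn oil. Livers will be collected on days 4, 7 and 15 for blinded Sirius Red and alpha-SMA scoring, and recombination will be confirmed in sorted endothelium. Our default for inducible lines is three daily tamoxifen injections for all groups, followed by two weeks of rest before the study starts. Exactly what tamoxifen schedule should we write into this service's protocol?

To compare collagen removal, both genotypes need to start with comparable injury and deposits. Giving everyone tamoxifen and using Cre-only controls accounts for the drug and for Cre toxicity, and two weeks of rest would normally let tamoxifen's hepatic effects subside.

Here, though, the liver changes during that rest. Wnts from central vein and nearby sinusoidal endothelium maintain beta-catenin signaling in pericentral hepatocytes, which drives their expression of CYP2E1. That is the main enzyme converting CCl4 into its toxic radical. Deleting Wls two weeks ahead is therefore likely to lower CYP2E1, so the same dose would cause less necrosis and less collagen deposition in the knockouts. Lower Sirius Red scores could then look like faster clearance, or conceal slower clearance. Neither oil controls nor confirmed recombination would fix this, and normalizing to day 4 cannot make a small lesion heal like a large one.

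Deleting after the injury avoids that problem. CCl4 is activated within hours, necrosis peaks at about one to two days, and stellate cell activation and collagen deposition follow over the next few days. Waiting much longer would miss the removal phase, since recombination and loss of existing Wls protein take time. Tamoxifen will now be present during repair and may influence it, but both genotypes share that exposure, making it a smaller concern than unequal injury. Deletion could also affect the tail of deposition, and my estimate of a few days for functional Wnt loss is uncertain, so day 7 may show only a partial effect.

Your default carries a serious risk of measuring altered CCl4 toxicity as altered repair. Give CCl4 or oil on day 0, then your usual tamoxifen dose at 48, 72 and 96 hours to all groups, with no pretreatment. Collect the day 4 cohort in place of its third injection, and use it to confirm comparable lesion size and collagen between genotypes. Schedule your planned recombination check for day 7, so that it establishes deletion during the clearance window.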